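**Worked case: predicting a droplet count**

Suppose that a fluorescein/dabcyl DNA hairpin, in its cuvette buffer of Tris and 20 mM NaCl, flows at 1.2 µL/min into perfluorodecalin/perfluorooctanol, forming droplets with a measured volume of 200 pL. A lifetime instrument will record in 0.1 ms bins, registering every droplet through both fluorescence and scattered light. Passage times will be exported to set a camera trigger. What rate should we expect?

Neighbouring droplets might seem likely to blur together, but 0.1 ms bins easily resolve arrivals milliseconds apart. More notable is the reuse of a bulk recipe next to a large new surface, where a probe may behave differently. In this oil, low salt distorts a hairpin's decay, probably through the interface, so lifetime work should start at 150 mM NaCl.

That distortion may well occur here, but it can mislead only an analysis that uses the decay. The trigger uses passage times, and scattered light reveals each droplet however the dye behaves.

Keep the 20 mM buffer and calculate as usual. The aqueous flow is 20 nL per second, and each droplet takes 0.2 nL. Expect 100 droplets per second, and set the trigger for one every 10 ms.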